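When sequencing shows no favourite RNA for a drug's crosslinking probe, it is easy to say that the drug has no target. Yet a built-in capture tag can bury the target in background, probably by sticking weakly to other RNAs.

Likewise, two peptides that seem to mix poorly in fibres may look different when their dyes are exchanged, probably because each dye perturbs their packing. In each case, the reporting device helps make the result.

Now consider your worms.

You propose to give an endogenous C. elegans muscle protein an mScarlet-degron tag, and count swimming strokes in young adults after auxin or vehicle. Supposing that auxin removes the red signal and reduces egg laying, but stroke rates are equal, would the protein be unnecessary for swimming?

You would be comparing labelled protein with no protein, and a label can spoil native interactions before the experiment begins. Your mScarlet, like the capture tag, might narrow the gap between sample and control, here by weakening the control. A real swimming requirement would be lost.

I can only suspect this in worms, but in Toxoplasma a fluorescent degron can conceal a movement defect, probably through size, while depletion and other phenotypes respond. Egg laying therefore can't vouch for swimming. Make your allele with a linker, minimal degron and HA, identify it by PCR, and verify loss by immunoblot. Swim the untagged parent alongside, with and without auxin, in three independent experiments. Trust a negative only if your untreated worms keep up with it.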